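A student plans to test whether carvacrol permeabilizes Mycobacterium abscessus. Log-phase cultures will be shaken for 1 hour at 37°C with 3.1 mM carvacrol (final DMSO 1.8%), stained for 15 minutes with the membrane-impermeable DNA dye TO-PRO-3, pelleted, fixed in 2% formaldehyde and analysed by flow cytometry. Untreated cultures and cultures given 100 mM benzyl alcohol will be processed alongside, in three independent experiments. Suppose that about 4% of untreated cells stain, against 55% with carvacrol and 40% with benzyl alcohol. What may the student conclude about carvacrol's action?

My first thought is the solvent, since the untreated cells apparently receive no DMSO. Could 1.8% let the dye in? It would have to take staining from 4% to somewhere near 55% within an hour. Mycobacteria routinely tolerate 1 to 2% DMSO in drug assays lasting days, and substantial membrane disruption generally needs much more. A matched vehicle tube is worth adding, but I would expect it to sit close to the untreated one.

Next I wonder about fixation, because formaldehyde can make cells leaky to residual dye. Here, though, staining comes first, pelleting removes most free dye, and the untreated cells undergo the same fixation yet remain 96% negative. Handling therefore isn't generating much signal. Benzyl alcohol, a known membrane fluidizer, also gives the expected increase.

I also consider whether the cells simply die by another route and then leak. At roughly 470 µg/ml, carvacrol may well kill some, and one time point cannot order those events. Still, leakage within an hour from a small lipophilic phenol fits membrane damage well, and this uncertainty concerns the mechanism rather than whether permeability rose.

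I think the student can conclude that 3.1 mM carvacrol permeabilizes the M. abscessus envelope, including the cytoplasmic membrane, with about half the cells admitting a normally excluded dye after an hour. That is consistent with a membrane-disrupting action. Claiming that it causes killing, or occurs at sublethal doses, would require a dose and time series with viable counts.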